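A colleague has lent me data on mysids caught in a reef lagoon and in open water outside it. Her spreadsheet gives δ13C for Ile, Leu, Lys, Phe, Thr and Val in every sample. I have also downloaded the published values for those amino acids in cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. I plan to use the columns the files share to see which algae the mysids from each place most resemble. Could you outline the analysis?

Your plan is sound. Using shared columns causes trouble when it removes an amino acid on which the published separation depends. In particular, diatoms and prasinophytes overlap without isoleucine, although all four groups tolerate the loss of lysine. Your colleague measured all six, including isoleucine, in every sample. You therefore have the full panel and can run the standard linear discriminant analysis with four separate sources.

1. Join the files by amino acid name, keeping the algal group for each culture and the collection site for each mysid sample.
2. For every row, calculate the mean of the six δ13C values and subtract it from each one. This removes the overall carbon baseline and leaves the pattern among amino acids.
3. Remove the same single centred column from cultures and mysids. The six values add to zero, so the remaining five retain all the information.
4. Fit the model to the cultures alone, with algal group as the class.
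5. Hold out each culture in turn, predict its group, and report the resulting confusion matrix. With this panel, you should find that all four groups separate well.
6. Apply the fitted model to the mysids, and plot their scores alongside the cultures.
7. Compare each sample's distance from its assigned group centre with the spread of that group's cultures. The model always picks one of its four classes, and it has none for cyanobacteria, so mark distant samples as poor matches.
8. Tabulate assignments for lagoon and open water. Reef zooplankton may look more like diatoms and offshore zooplankton more like prasinophytes, and your measurements can resolve that difference if it is present.

Word the result just as you framed the question, in terms of which algae the animals resemble. The fraction of samples assigned to a group is not that group's fraction of the diet.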